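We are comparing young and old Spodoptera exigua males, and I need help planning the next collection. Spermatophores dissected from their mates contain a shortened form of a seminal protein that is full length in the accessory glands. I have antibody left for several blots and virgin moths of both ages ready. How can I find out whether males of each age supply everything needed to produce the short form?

Your fragments arise in spermatophores bathed in both partners' secretions, so they cannot reveal whose enzyme acted. Instead, gently remove each female five minutes into copulation. The male will finish his spermatophore without her. Collect it once complete, snap-freeze with the same short delay for both ages, and extract with protease inhibitors.

Blot it beside virgin male glands, virgin female tracts and natural spermatophores. Cleavage can persist externally, and finding your fragment there would point to male proteases. Pilot a few pairs first, since support comes from one protein and female traces remain possible.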